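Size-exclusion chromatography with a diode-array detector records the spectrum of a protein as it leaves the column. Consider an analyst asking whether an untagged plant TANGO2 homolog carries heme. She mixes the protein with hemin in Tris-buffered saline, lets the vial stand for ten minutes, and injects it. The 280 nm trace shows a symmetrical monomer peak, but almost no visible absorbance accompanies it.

A column can reveal only a complex that has had time to form. TANGO2-family proteins supplied with ferric hemin may require more than four hours before a Soret band is evident near 412 nm. In 5 mM dithiothreitol (DTT), the band can develop faster and reach a greater height. Incubation time and redox conditions should therefore be varied before hemin concentration.

Prepare parallel reactions containing 10 µM each of protein and hemin, one with 5 mM fresh DTT and one without. Hold them at 20 °C, protected from light, and inject aliquots initially and at intervals over six hours, using the corresponding running buffer. Run each component alone at matching ages under both conditions, since aerated DTT can degrade heme. Plot the control-corrected 412 nm area at the protein's elution position against incubation time, and adopt the plateau time for any titration. Scan the unseparated mixtures too, because a weak complex can dissociate on the column.

Kinetic evidence for this family is sparse, so each homolog needs its own series. Slow binding alone does not demonstrate heme transport in cells.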